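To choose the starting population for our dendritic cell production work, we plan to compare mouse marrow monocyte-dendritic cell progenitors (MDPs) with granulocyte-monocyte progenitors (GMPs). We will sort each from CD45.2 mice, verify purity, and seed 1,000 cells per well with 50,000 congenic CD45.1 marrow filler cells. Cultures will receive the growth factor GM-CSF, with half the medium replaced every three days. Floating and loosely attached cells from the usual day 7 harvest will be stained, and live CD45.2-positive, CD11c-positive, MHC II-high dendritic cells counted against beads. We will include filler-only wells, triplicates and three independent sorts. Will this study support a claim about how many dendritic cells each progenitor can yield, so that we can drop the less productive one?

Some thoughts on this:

Your counting should reliably identify where the cells came from. CD45.2 separates progenitor offspring from fillers, filler-only wells reveal false positives, and beads give absolute numbers. The fillers also outnumber the progenitors fifty to one, so both cultures begin in much the same environment, and regular feeding should limit differences in nutrient depletion.

Cell identity deserves a thought, because GM-CSF produces CD11c-positive macrophages as well as dendritic cells. Those macrophages tend to be MHC II-intermediate and more adherent, so your MHC II-high gate and gentle harvest should exclude most of them. That is adequate for a production comparison.

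The harder question is whether day 7 catches both populations at the same point in their output. Sorted progenitors generally produce a wave of offspring, expanding, differentiating and then declining as mature cells die or stick down. MDPs are already close to the dendritic cell fate and may peak early. GMPs can spend longer dividing and generate granulocytes along the way, with their monocyte-derived dendritic cells arriving later. The customary day 7 comes from whole marrow cultures, where many stages overlap, and need not suit either purified population.

The size of that effect could easily decide your comparison. If cells double about daily, a two-day lag can mean a fourfold difference during expansion. Meanwhile, the earlier population may already be losing cells. One progenitor could therefore win on day 5 and lose on day 9. Triplicates and independent sorts would reproduce the same timing bias each time, making it look convincing.

As designed, the study supports a claim about day 7 recovery, but not about how many dendritic cells each progenitor can yield. I am fairly sure the timing risk is real, though less sure that it would reverse the winner. Before dropping either, harvest parallel wells on days 3, 5, 7, 9 and 12, continuing if counts are still rising, and compare each population at its own peak.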